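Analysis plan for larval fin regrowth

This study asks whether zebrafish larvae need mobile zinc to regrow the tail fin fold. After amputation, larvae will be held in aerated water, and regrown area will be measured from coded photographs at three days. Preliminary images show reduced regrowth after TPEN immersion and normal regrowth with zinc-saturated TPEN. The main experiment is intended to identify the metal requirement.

In aerated systems, TPEN can remove tightly bound Cu(I) by trapping it as Cu(II), and zinc saturation blocks this as well. Rescue will therefore not count as identifying zinc. Each clutch will be divided among vehicle, TPEN, the permeant Cu(I)-selective chelator PSP-2, and PSP-2 with equimolar Cu(I), at doses piloted for larval survival. We will implicate copper if PSP-2 reduces regrowth and loading cancels the reduction. We will provisionally favor zinc only if TPEN alone acts and metal measurements confirm that PSP-2 depleted copper. Manganese and iron would remain candidates.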